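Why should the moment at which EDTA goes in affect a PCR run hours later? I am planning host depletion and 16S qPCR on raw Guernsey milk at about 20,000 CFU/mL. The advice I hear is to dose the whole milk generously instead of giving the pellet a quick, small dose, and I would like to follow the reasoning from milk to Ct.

The early, larger dose lowers Ct by nearly two cycles in this workflow, but the reason is only partly settled.

Start with the milk. Its casein sits in micelles held together by calcium, and centrifugation brings them down alongside the cells. EDTA binds calcium and disperses the micelles, so milk treated beforehand yields a pellet that does not look clotted.

Next, that pellet meets proteinase K. If it holds less casein, there may be less interference with the enzyme. Alternatively, the benefit could come from tenfold more EDTA acting for longer, in which case a more thorough pellet treatment might match it.

Finally, Ct reflects both how much template enters the reaction and how well it amplifies. Whether one or both improve here is an open question.

Each of these routes leads to the same practice, because early addition supplies the timing, dose and contact together. Stir 3.0 mL of 0.5 M EDTA (pH 8.0) and 2.0 mL TE into 45 mL of your Guernsey milk, then give it its first spin at 13,000 × g for 20 minutes at 4 °C.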